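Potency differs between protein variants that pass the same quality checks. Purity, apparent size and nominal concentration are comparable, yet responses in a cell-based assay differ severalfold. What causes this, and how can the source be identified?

The usual causes are unequal active fractions or real differences between variants, and purity and size reveal neither. First compare independent preparations on one plate with full dose-response curves. Differences that follow the batch implicate preparation, while those that follow the variant implicate sequence.

1. Active concentration may differ through misfolding or quantitation error. Recheck A280 with individual extinction coefficients, titrate against a binding partner, and normalize doses.
2. Affinity or signaling may differ. Compare binding kinetics and an early cellular readout.
3. Protein may degrade or adsorb. Test after preincubation in medium, and dilute with 0.1% BSA.
4. Endotoxin or trace aggregates may distort responses. Measure endotoxin, remove it if present, and retest freshly isolated monomer.

If the gap persists with clean, equally active preparations, treat it as real.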